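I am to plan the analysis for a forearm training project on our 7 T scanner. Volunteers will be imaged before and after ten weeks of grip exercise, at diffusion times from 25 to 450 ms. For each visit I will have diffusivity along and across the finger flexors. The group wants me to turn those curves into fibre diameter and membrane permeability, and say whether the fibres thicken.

The usual route is a random permeable barrier fit with free diffusivity, D0, pinned to each visit's axial diffusivity, but any mismatch then passes into my answer. Too high a D0 shrinks diameter and raises permeability, and too low a D0 does the opposite. If the mismatch changes between visits, I could manufacture growth. Sensible numbers won't reassure me, since random plausible parameters give those too.

So I'll first fit the region-averaged radial curves with D0, time scale τ and density ζ all free, taking diameter as 2√(D0·τ)/ζ. Healthy legs on one 3 T scanner give a D0 near 0.9 times axial diffusivity averaged above 50 ms. That isn't established for my protocol, so I need our own cohort ratio.

Then I'll refit at axial diffusivity, at our ratio and below it, calculating the paired change each time. I'll leave permeability uninterpreted, because it is unstable with τ free and mostly echoes D0 with τ confined.

If every version, including the free fit, shows thickening, I'll report that direction and how its size varies. Otherwise I'll call it unresolved.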